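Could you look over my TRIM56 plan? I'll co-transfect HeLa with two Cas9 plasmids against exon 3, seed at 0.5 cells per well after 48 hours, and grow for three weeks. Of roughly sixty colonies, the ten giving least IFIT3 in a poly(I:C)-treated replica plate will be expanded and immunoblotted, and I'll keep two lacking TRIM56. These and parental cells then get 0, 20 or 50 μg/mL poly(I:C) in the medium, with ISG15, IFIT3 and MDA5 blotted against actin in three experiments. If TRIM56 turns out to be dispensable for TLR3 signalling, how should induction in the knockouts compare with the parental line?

Your knockouts will probably show weaker induction than the parental line even if TRIM56 is dispensable, because you are choosing them for weak induction.

I would wonder about clonal variation in any HeLa knockout, since single-cell clones can differ considerably in TLR3 levels, poly(I:C) uptake and interferon responsiveness. With randomly picked clones, that could push either way. Here you keep the lowest sixth of sixty colonies, using the same stimulus and one of the same readouts as the final experiment. If TRIM56 does nothing, those ten are simply your poorest responders. If editing was reasonably efficient, several will also happen to lack TRIM56, so finding two knockouts among them says little.

Would the difference fade on retesting? The part caused by screening noise or uneven cell numbers would, but the heritable part would persist. I would expect reduced IFIT3, probably at both doses, although I can't say by how much. ISG15 and MDA5 would tend to follow because they share the same interferon pathway. Three experiments would only confirm that these clones respond poorly, and having two clones doesn't protect you when both passed through the same filter. The result could look just like a real requirement for TRIM56.

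I would drop the IFIT3 screen and choose clones solely by TRIM56 immunoblot and sequencing. Compare several knockouts with several control clones taken through the same transfection and cloning, or use efficiently edited pools. If TRIM56 is dispensable, those groups should then show similar induction on average.

If you have already made the selected clones, restore TRIM56 at roughly endogenous levels alongside an empty vector. A defect caused by the knockout should be rescued, whereas a clone that was a poor responder anyway should stay poor.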